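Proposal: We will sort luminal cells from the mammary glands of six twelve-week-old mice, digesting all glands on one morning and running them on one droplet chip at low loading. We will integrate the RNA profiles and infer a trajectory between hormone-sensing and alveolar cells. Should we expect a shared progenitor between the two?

Review: Batch effects are a small concern, since everything is processed together.

I am more troubled that things which start out fastened together will be scored as individuals. Any that fail to part become one oversized unit. In biofilm assays a bacterial clump yields just one colony, which is probably why an enzyme that splits clumps can raise counts. Here, tightly joined hormone-sensing and alveolar neighbors would yield one barcode bearing both programs. You may therefore see your progenitor whether or not it exists.

Low loading cannot exclude this. Doublet estimates in sorted epithelium can reach about 30%, probably through persistent attachment. Before integrating, compare any bridging cluster in each mouse with an equal synthetic mixture of its parents. Remove it as putative doublets if it correlates at 0.99 or above, exceeds both parents in UMI and gene counts, lacks its own markers and concentrates DoubletFinder calls.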